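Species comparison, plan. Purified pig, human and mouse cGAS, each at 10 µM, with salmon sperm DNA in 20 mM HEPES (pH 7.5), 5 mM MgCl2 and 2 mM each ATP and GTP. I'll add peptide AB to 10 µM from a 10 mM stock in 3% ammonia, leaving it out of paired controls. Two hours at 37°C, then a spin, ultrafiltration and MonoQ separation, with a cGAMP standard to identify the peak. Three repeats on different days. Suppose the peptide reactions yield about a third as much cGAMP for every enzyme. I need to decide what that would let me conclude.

I'll start with what enters the tube alongside the peptide. Ammonia at 3% is roughly 1.6 M, so the thousandfold dilution delivers about 1.6 mM. Against 20 mM HEPES near its pKa, that raises the pH by roughly 0.15 units, far too little to plausibly remove two thirds of cGAS activity. Matching the ammonia in the controls would be tidy, but should not change the result.

Could cGAMP be made and then lost? The purified system should contain nothing that degrades it. Peptide might carry some into the pellet or hold it above the filter, but 10 µM peptide could bind little of the hundreds of micromolar product I would roughly expect. Free cGAMP passes through the filter, handling losses apply to both arms, and MonoQ separates it from substrates and linear intermediates. The smaller peak should therefore reflect less synthesis.

I would conclude that peptide AB inhibits cGAMP production by pig, human and mouse cGAS, lowering the two-hour yield by about two thirds under these conditions. Whether it acts on the enzyme, the DNA or their assembly remains open, and claiming equal potency across species would need initial rates over a range of peptide concentrations.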